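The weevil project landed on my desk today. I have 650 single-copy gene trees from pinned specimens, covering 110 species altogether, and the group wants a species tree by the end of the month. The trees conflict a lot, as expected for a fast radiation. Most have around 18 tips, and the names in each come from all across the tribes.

Old DNA fails at different loci in different specimens, leaving me about 84% missing per gene. At 20–60% I would choose hybrid weighted ASTRAL, but here it could do worse than plain ASTRAL-III.

I'll plot presence by tribe first, because clade-bound loci would send me to support-weighted ASTRID. If the scatter holds, I'll feed the original trees to Asteroid, unweighted ASTER and ASTRAL-III, leaning on Asteroid and marking conflicts. Filtering past 90% missing could undermine ASTRAL-III too. These cutoffs are thinly supported, so I'll check them by simulating my gaps.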